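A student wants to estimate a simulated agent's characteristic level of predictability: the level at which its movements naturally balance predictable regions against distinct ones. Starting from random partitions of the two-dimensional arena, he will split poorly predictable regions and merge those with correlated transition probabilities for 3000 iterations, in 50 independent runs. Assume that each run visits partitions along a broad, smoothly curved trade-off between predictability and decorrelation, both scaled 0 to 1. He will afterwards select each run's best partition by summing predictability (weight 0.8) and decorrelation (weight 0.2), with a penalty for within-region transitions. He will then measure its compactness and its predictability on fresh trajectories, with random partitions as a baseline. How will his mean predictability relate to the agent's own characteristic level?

The measured quantity is the predictability of whichever partition wins a weighted score. The agent's movements determine which combinations of predictability, P, and decorrelation, D, are attainable, but the score determines which is picked. Setting the penalty aside, maximizing 0.8P + 0.2D selects the point where the trade-off has slope dD/dP = −4, or an endpoint if that slope is never reached.

The main risk is therefore that the result reflects the chosen weights. This would matter little if the curve had a sharp corner, since many weightings would select the same point. Here it is broad and smooth, so the winner slides along it as the weights change. For illustration, on a quarter circle with P² + D² = 1, these weights give P of about 0.97, equal weights give 0.71, and reversed weights give 0.24, all for the same agent. The within-region penalty shifts the choice further, probably towards smaller regions, and is another setting supplied by the student.

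An agent with no characteristic level at all would still produce a convincing result. The 50 runs would cluster because they share a scoring rule, the regions could be compact because movement is local, and the winners would beat random partitions because they were optimized. Fresh trajectories remove the optimism from selecting on noisy estimates, but retain the preference built into the score.

His mean will thus be a reproducible value towards the high-predictability end of the trade-off, set by his weights and penalty, and it will not estimate a level intrinsic to the agent. He should report it as predictability under that objective, and show the whole curve by rescoring the visited partitions across weights and penalties. Claiming a natural level would require independent evidence, such as the split-and-merge dynamics settling at one value regardless of their thresholds and without selection by score.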